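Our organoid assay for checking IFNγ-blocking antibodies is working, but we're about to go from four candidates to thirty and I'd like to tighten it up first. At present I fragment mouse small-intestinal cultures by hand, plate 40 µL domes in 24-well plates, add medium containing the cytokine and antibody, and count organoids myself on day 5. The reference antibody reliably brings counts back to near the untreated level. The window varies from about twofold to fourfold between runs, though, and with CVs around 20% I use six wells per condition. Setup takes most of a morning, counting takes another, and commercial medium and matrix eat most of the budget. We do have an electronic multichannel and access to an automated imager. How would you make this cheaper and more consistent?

I'd move to 96-well plates with standardised fragments and timing, since uneven input and dosing delays probably drive your variation.

1. Pool cultures of the same age, collect the 40 to 100 µm fraction and count it.
2. Dispense about 100 fragments per 8 µL dome from a chilled, frequently mixed reservoir. Use 100 µL medium, cutting costs per well roughly fivefold. Fill edge wells with PBS.
3. Preincubate IFNγ with antibody for 30 minutes. Fragment one plate's worth at a time and dose after a short, fixed interval. Low-dose IFNγ harms fresh fragments but can be tolerated 90 minutes later, so slow setup could shrink your window. Compare both timings at your dose.
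4. On that schedule, retitrate single-use IFNγ aliquots to 80% of maximal effect.
5. Image on days 0 and 5, scoring formation automatically against starting counts.
6. Normalise to untreated and cytokine-only wells on every plate, including reference and isotype controls.

Validate with your existing four candidates, then screen in triplicate if CVs approach 10%.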